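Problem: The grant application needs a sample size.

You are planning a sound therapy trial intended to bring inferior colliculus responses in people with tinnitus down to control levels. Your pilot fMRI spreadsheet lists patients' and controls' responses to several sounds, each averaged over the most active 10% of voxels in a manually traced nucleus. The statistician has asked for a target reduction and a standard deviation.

Remeasure the pilot with a common template outline before handing over the patient-control gap. Outlines can affect patients more than controls, so your treatment target might shrink or disappear under another boundary.

Use both the template and tracings made blind to group. Within each, select the top 10% per sound and, separately, one fixed top 10% by an omnibus F-test. Keep participants and model constant. Obtain the gap, its confidence interval and the standard deviation for all four versions, and compare traced minus template amplitudes between groups.

For each version, estimate participants per arm as n ≈ 16 × SD² / reduction², which gives about 80% power at a two-sided 5% level. Halving the reduction at the same SD quadruples enrollment.

If the gap is similar across outlines, plan with your prespecified method, allowing for pilot uncertainty. Otherwise, describe the target as method-dependent and budget for the smaller gap, or reconsider the endpoint if that gap is near zero. Evidence on this sensitivity is scant, and it supports neither a standard correction nor assuming that the template is right.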